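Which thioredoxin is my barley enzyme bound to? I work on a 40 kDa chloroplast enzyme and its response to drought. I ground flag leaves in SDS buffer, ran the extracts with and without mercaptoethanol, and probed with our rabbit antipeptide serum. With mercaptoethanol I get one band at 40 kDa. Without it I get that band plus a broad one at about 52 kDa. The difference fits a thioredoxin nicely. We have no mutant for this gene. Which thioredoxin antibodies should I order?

Hold the order, because your first suspect at 52 kDa should be the Rubisco large subunit, RbcL. It dominates leaf extracts, runs at 50–55 kDa, and can give more nonspecific antibody signal when reductant is omitted. Your clean reduced lane therefore says little about specificity in the other lane. The arithmetic does not help either, since any 35–45 kDa protein plus a thioredoxin lands near RbcL.

Here is what I would do.

1. Extract fresh leaves in acid and alkylate the free thiols, so that disulfides cannot form during handling. Split one extract into reduced and unreduced aliquots, and run equal amounts with empty lanes between them.
2. Stain the membrane with Ponceau S, photograph it, and overlay the antibody image. If your band matches the heavy RbcL band in position and shape, treat it as background for now.
3. Test specificity on unreduced samples, which is the step that matters most. A band that persisted in a knockout would be off-target. As you have none, probe replicate strips with preimmune serum, an unrelated rabbit antibody, and secondary antibody alone. The same band on those strips points to background. Blank strips do not clear your own serum, so also try depleting Rubisco and see whether the band fades while the monomer remains.
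4. Compare the 40 kDa bands on an unsaturated exposure. A strong extra band with no loss of monomer favors background, although different forms can transfer and bind antibody differently.
5. Look for partners only once you have shown that the band contains your enzyme. Surviving the thiol trapping does not show that.

The evidence for this effect is limited, its mechanism is unknown, and your serum may behave differently. A real complex could also run with RbcL. Until the controls are done, report the band as possible nonspecific detection of RbcL, which leaves open whether your enzyme forms disulfides.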